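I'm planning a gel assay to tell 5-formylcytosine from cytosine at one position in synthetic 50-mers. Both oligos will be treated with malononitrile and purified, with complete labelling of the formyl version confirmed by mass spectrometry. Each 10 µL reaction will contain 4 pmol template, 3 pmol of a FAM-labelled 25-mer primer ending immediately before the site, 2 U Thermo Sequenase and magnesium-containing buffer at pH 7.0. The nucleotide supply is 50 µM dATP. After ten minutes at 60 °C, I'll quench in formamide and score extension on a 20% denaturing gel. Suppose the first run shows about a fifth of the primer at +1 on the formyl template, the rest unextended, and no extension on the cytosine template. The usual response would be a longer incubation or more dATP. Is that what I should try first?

The malononitrile adduct should pair with A, so your result would have the right selectivity. What matters is whether a fifth represents a slow reaction or a ceiling, because more time only fixes the first.

Incomplete labelling would impose a ceiling, but your mass spectrum excludes it. Template is in excess over primer, and 500 pmol of dATP against 3 pmol of primer will not run out. A typical 25-mer should anneal at 60 °C with magnesium present, unless yours is very AT-rich or the template folds. Purification should have removed residual malononitrile, and FAM, assuming it is at the 5′ end, is far from the active site.

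Could product be made and then lost? Thermo Sequenase has no proofreading activity. Reversal by pyrophosphate is also unlikely, since extension releases very little and the enzyme is normally supplied with pyrophosphatase. The dATP binds magnesium too, but 50 µM hardly dents a typical millimolar supply.

The buffer deserves more thought. This enzyme normally works at a more alkaline pH, and if yours is Tris adjusted at room temperature, it will fall to around pH 6 at 60 °C. That could slow an already awkward insertion opposite a bulky base, but product should still accumulate. Changing pH could also alter the protonation and pairing of the adduct, so I would not start there when you already have discrimination.

Slow insertion is therefore the likeliest reading. If it follows simple first-order kinetics, 20% at ten minutes becomes about 49% at thirty and 74% at sixty. More dATP helps only if binding is unsaturated, and could favour the mismatch opposite cytosine, so time is the cleaner variable.

So yes, try a longer incubation first, sampling at 10, 30 and 60 minutes with dATP unchanged. I am fairly confident the yield will rise, though less sure it will approach completion. Keep the cytosine template alongside at every point, and use the longest time at which its lane stays clean.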